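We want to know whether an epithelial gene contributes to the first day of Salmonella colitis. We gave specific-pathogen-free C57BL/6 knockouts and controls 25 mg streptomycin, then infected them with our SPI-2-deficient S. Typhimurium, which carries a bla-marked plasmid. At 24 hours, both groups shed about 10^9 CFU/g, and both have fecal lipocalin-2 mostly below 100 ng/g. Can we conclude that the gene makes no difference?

That conclusion requires inflamed controls, and yours are below the 200 ng/g threshold. The remedy follows from how the two measurements arise.

Fecal CFU reflect growth in the lumen, which needs only a niche opened by the antibiotic. Lipocalin-2 reflects the host response, which early on requires bacteria to express SPI-1 and invade tissue. Intact SPI-1 genes do not guarantee that enough bacteria do so. A mouse can therefore be fully colonized and barely inflamed.

What happens depends on the surviving microbiota. Streptomycin and ampicillin thin it to a similar extent but leave different communities. After streptomycin, a SPI-2 mutant may cause almost no day-one colitis. Ampicillin is associated with more SPI-1 expression and invasion, although the trigger is unknown, and can give roughly 100-fold higher lipocalin-2. So the thing to change is the pretreatment.

1. Confirm that your strain is already ampicillin-resistant, as its bla marker suggests, because residual drug could suppress a sensitive inoculum.
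2. Replace streptomycin with one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water per mouse.
3. Treat all groups alike and use littermates, since microbiota differences between colonies can pass for genotype effects.
4. Collect feces just before infection. Lipocalin-2 should be low or undetectable.
5. Infect orally with 5 × 10^7 CFU, 24 hours after the gavage.
6. One day later, look for about 10^9 CFU/g and lipocalin-2 well above 200 ng/g in controls. Confirm colitis by cecal histology.

The evidence comes from small groups at one institution, so pilot this in your own colony. Use the actual plasmid-bearing strain, since plasmids can affect virulence. Once controls are reliably inflamed, compare the genotypes afresh, and keep the streptomycin data separate because the two regimens are not directly comparable.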